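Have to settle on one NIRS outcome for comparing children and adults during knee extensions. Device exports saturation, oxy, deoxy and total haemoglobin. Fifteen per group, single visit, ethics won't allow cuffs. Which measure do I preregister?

Preregister tissue saturation, expressed as the change in percentage points from a light-exercise baseline. Without a cuff you cannot scale signals to each person's physiological range, and the haemoglobin amplitudes depend heavily on fat thickness and optical pathlength, which can differ between children and adults. Saturation is a ratio, so it is less affected, though not immune.

I would define the outcome as mean vastus lateralis saturation over the final 30 seconds of exercise minus the mean over the last minute of unloaded extensions following five minutes' seated rest, shortening the exercise window for brief sets. Simply starting to move can shift the reading. Match relative load, cadence and duration, and place the probe at the same percentage of thigh length.

Measure fat thickness under the probe in everyone, ideally by ultrasound, and preregister it as your one covariate. Fat desaturates less than muscle, so even a few millimetres can blunt the fall and mimic an age effect. Agreement between short and long channels does not rule this out, so plot fall against thickness within each group. Set exclusion rules too, such as overlying tissue thicker than half the source to detector distance. Fifteen per group gives 80% power only for differences of about 1.1 standard deviations, so report the confidence interval.

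Deoxyhaemoglobin is the better choice if your hypothesis concerns how quickly extraction rises, since its time course does not need amplitude calibration, but you would want several repeated transitions. Otherwise, list it as secondary, with total haemoglobin as a check on blood volume shifts.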